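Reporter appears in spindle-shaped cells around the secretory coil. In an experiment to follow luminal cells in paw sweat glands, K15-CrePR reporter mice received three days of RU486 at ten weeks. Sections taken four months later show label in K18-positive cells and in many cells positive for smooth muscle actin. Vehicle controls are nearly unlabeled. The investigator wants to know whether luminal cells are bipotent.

The likely cause is direct labeling of myoepithelial cells. K15 is active in both layers of mature coils, and marked myoepithelial cells remain for months. Clean vehicle controls exclude only substantial leak. A shorter or later adult pulse is unlikely to help.

To fix this, repeat the induction during gland morphogenesis and lengthen the chase.

1. Treat pups daily at postnatal days 5–9 with a piloted RU486 dose.
2. Take confocal stacks at day 22 using the same stains. Compute each animal's off-target fraction as labeled myoepithelial cells over all labeled coil cells.
3. Continue when that fraction is close to zero and luminal labeling is well above vehicle background. Failing that, reduce the pup dose or validate a different driver.
4. Age littermates to the original endpoint without more drug, alongside separately housed vehicle litters. Score coil, duct and epidermis individually.

Consider bipotency only if myoepithelial labeling outstrips baseline contamination plus leak. The early window has had mixed results elsewhere, so confirm it beside an adult-induced group with the same reporter.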